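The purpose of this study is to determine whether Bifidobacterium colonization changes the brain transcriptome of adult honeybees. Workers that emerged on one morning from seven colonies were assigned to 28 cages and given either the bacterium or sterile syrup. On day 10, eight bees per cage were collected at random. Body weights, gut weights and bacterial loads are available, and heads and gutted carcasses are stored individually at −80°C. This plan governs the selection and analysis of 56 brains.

Behavioral state will be assigned before any brain is selected. Caged workers diverge into nurse-like and forager-like types despite identical ages, and the associated genes can outnumber microbiota-responsive genes roughly tenfold. Chance imbalance could therefore conceal or imitate a colonization effect.

Unwashed carcasses will undergo ten-minute hexane extraction and gas chromatography–mass spectrometry. Hydrocarbon proportions will be clustered using Euclidean distances and Ward's criterion, with source-hive nurses and pollen foragers providing the labels. Lower weights and lower blind hypopharyngeal gland scores will corroborate the forager-like class.

A binomial mixed model of all collected bees will test whether colonization affects state. If it does, brains will be drawn randomly, and both adjusted and unadjusted estimates will be reported. Otherwise, states will be equally represented across treatments, with selection restricted to the commoner state if the other is scarce.

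The expression model will be treatment + state + batch. Both models will include random effects for cage nested in colony. Because direct evidence for the benefit of adjustment is lacking, a sensitivity analysis will omit state.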